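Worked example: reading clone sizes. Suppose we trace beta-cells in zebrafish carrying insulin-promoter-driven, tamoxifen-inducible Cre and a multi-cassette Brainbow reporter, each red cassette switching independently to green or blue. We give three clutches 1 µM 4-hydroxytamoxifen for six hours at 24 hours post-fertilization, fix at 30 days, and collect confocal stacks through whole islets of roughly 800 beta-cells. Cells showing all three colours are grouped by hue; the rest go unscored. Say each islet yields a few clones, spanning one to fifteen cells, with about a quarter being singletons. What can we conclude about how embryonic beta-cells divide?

We can start by turning sizes into divisions. A fifteen-cell clone needs at least four rounds along some branch, a pair needs one, and a singleton needs none. If all were marked on the same day, they have had very different histories.

Could some have been marked later? Inducible Cre can leak, and the insulin promoter keeps supplying it all month, so a late recombination could create a singleton that looks like an undivided embryonic cell. However, an unswitched cell needs two events, one to green and one to blue. At an illustrative leak of one in a thousand per colour, that is roughly one cell in a million, against 800 per islet. Cells already switched once are the easier route, but if we had roughly a hundred of those, about one percent would need the complementary switch to supply one false singleton per islet. Such a leak would also pepper the red population with isolated two-coloured cells, which we can look for in these stacks or in untreated siblings. It is unlikely with a reasonably tight line, and would mainly affect the singleton fraction.

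We might also merge unrelated cells of similar hue. With several cassettes providing many hues and only a few scored clones per islet, this should be occasional, and is unlikely to generate the whole range of sizes.

We can therefore conclude that embryonic beta-cells contribute unequally to growth. About three quarters of the surviving scored lineages have divided, some through at least four rounds, while about a quarter have most likely remained quiescent. These are net outputs, so a singleton could occasionally have lost a sister. This one endpoint does not tell us when the divisions happened, or whether the differences reflect fixed subtypes, local surroundings or chance.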